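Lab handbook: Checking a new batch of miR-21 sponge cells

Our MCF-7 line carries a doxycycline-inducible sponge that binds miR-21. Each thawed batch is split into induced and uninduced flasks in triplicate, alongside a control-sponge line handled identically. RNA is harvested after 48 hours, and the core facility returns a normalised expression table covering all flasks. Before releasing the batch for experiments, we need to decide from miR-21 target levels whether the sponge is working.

The uninduced flasks let you follow the same transcripts with and without the sponge, so a rise in targets can be read in the usual way, as relief from repression. That reading fails when "raised" means higher than other genes in a lone profile. Such sets tend to carry long, GC-poor 3′UTRs, and their miRNAs are not measurably rarer than those of unshifted sets. Our design makes no such comparison of absolute levels.

1. Keep genes reliably detected in either condition. Signals near background give unstable ratios, while requiring detection in both could discard strongly repressed targets.
2. Mark the conserved TargetScan targets of the miR-21 seed family. Conservation enriches for functional sites. Confirm that more than 50 are expressed, because small shifts are hard to see in small sets.
3. For each gene, subtract mean uninduced log2 expression from mean induced log2 expression. This is the essential step, since it removes the gene's characteristic baseline.
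4. Subtract the corresponding change in the control-sponge line. Doxycycline and sponge transcription can have effects of their own.
5. Compare the corrected changes of miR-21 targets with those of all other expressed predicted targets. Use a one-sided Wilcoxon rank sum test for an increase, because the expected direction is known beforehand.
6. Run random sets and unrelated families through the same test. A general disturbance would move these too, whereas a working sponge should act selectively.
7. Inspect the replicates separately, so that one unusual flask cannot decide the outcome.
8. Release the batch if the rise is selective and consistent. Record it as reduced activity of the seed family, since members share target sites.

If nothing moves, check sponge induction and run a miR-21 reporter before discarding the cells. Measurements of mRNA miss repression that acts only on translation.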